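A microscopist would naturally assume that counting every cell in a flattened retina gives its true density. Yet dissection removes variable amounts of the thinly populated margin. The total comes out low and the density high, because the surviving tissue overrepresents the crowded interior.

A soil scientist may equally trust a rinse to remove only the salt used in separating minerals. It also removes organic carbon, probably as particles disperse and organic matter dissolves, and the loss varies among soils. In each case, preparation takes an unrepresentative share of the thing being measured.

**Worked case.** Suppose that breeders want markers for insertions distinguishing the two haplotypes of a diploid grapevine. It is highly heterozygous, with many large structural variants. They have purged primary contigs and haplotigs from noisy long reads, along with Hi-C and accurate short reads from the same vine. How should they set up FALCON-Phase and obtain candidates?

Here too, pieces are pared down before being surveyed, and a rule that keeps matching material will lose unusual material first. Haplotig ends take the place of the retinal margin, and their unique insertions that of the rinsed carbon. The breeders would lose some of their best candidates.

Retinas can be compared within a region preserved in all of them, but restricting this analysis to shared sequence would defeat its purpose. The useful remedy resembles leaving the soil unwashed.

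By default, FALCON-Phase discards everything outside a haplotig's aligned span, which may amount to tens of megabases. Edit the placement script to report zero through full length for every placed haplotig, while locating it by alignment. Verify with Merqury that read k-mer completeness, across both phases, stays close to its starting value. Draw candidates from unzip-style haplotigs aligned to the phased primary assembly, confirming breakpoints with spanning reads, since retention doesn't prove correct placement.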